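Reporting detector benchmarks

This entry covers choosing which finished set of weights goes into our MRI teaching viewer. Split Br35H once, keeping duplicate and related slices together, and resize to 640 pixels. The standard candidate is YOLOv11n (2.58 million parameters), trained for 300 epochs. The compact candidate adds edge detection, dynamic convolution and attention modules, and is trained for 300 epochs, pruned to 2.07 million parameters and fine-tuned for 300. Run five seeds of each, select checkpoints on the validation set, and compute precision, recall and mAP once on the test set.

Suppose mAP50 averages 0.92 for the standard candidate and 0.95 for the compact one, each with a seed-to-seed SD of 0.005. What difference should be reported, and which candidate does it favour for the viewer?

The gap is 0.95 minus 0.92, or 0.03 mAP50. With five seeds each and an SD of 0.005, its standard error is about 0.003, giving a 95% interval of roughly 0.023 to 0.037. Seed variation is far too small to explain it. That interval is conditional on this test set, although grouping related slices and selecting checkpoints on validation data remove the obvious routes to an inflated score.

The compact candidate receives 600 epochs against 300, so extra training could account for some or even all of its advantage. That would matter for a claim that the added modules or pruning caused the gain. Here, however, the decision is between finished sets of weights, and the viewer benefits from better detection however it was obtained. A standard model trained for longer would be a new candidate, and its absence does not invalidate this comparison.

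The report should give an advantage of 0.03 mAP50, or three percentage points (95% interval about 2.3 to 3.7 across seeds), for the compact candidate, which also has about 20% fewer parameters. This favours the compact candidate for the viewer, using its best checkpoint by validation score, with both training schedules stated alongside the result.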